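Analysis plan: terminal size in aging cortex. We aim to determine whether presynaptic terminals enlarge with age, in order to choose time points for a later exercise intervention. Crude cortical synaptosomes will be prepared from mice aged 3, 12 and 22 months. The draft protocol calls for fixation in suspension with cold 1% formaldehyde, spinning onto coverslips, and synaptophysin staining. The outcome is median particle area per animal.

Replace formaldehyde with 2–2.5 mM ethylene glycol bis(succinimidyl succinate), or EGS, for 10 minutes, followed by a glycine quench. Even brief, cold, quenched formaldehyde treatment clumps suspended synaptosomes, and small clumps would be scored as enlarged terminals. The negatively charged particles will attach to positively charged, polylysine-coated glass for one hour, without spinning or crosslinking to the surface.

Since aggregation also occurs without fixative, we will minimize pelleting and waiting. Before comparing areas, we will process mixtures of separately dyed aliquots at each age, treating two-color particles as probable aggregates.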